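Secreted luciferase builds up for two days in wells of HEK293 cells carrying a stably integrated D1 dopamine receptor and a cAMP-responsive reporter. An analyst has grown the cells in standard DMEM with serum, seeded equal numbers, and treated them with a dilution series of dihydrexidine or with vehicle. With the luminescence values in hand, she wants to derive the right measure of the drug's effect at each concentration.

Let B be the light obtained without any ligand, including that from constitutive receptor activity. Let F(c, d) be the extra light accumulated in response to drug concentration c and cell-derived dopamine d. A treated well reads B + F(c, d), and a vehicle well reads B + F(0, d). Their difference is

R(c) = F(c, d) − F(0, d).

When d is appreciable, the cells use up part of their response range unaided, and R understates what the drug can do. That is the concern in dopamine-storing PC12 cells given D1, which call for an antagonist during culture, then washout and reserpine for the assay.

This host is HEK293, which is not a dopamine-secreting line. With d effectively zero, the second term vanishes and R(c) = F(c, 0), the effect of the drug alone. No blockade or depletion is needed.

She should confirm that the readings lie within the luminometer's linear range, average the vehicle wells, and subtract that average from each treated well. She can then plot R against log concentration and fit the usual sigmoid curve.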